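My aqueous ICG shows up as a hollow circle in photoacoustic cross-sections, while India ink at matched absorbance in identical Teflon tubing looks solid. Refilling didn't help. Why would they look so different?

The likeliest explanation is that ICG is sticking to the tubing. It is amphiphilic and can adsorb from water onto hydrophobic surfaces such as Teflon, leaving an absorbing coat on the wall, while ink particles stay dispersed. Refilling would leave that coat in place.

The quickest test is to flush the tube with water and image it beside a new, water-filled one.

- If only the used tube shows a ring, it is bound dye. Start with new tubing and fresh ICG in about 1 percent albumin, which should help keep it in solution. This moves the peak to around 800 nm, so match the absorbances again. If you need plain water, try a thin-walled glass capillary, accepting stronger acoustic reflections.
- If the ring washes out, the ICG may be loosely bound or absorbing more strongly than you think. Its spectrum changes with concentration, and ink's measured absorbance includes some scattering. Compare both undiluted in a short-path cuvette at the imaging wavelength, then try a fivefold dilution to let more light reach the center.
- If diluted ICG still looks hollow, try a narrower tube or a lower-frequency probe. Limited detector bandwidth emphasizes edges, and a saturated display could be hiding the same effect in the ink, so compare them at lower gain.

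Avoid using the ringed tubes for calibration or unmixing references. Wall-bound dye carries over between samples and appears to aggregate, which can redshift the spectrum and make its two bands more nearly equal. Neither albumin nor glass is a guaranteed fix, so check for a filled cross-section and agreement with that same solution's cuvette spectrum.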